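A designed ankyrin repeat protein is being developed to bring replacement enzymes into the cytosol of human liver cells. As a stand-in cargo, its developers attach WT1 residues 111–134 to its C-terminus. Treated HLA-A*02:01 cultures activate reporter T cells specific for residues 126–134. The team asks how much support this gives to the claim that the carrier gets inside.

Crediting all this activation to delivery could greatly overstate it. MHC-I needs a finished epitope C-terminus but can tolerate an N-terminal extension, so this fusion may load from outside. A specific reporter must therefore leave that terminus for the cytosolic proteasome to create. Since tails below seven residues seem poorly removed, extend WT1 by 13–16 native residues, to 147–150. These lengths come from a different epitope and carrier, so screen several, keeping the strongest that activates after 18 hours at 37 °C and is silent after 3 hours at 4 °C.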